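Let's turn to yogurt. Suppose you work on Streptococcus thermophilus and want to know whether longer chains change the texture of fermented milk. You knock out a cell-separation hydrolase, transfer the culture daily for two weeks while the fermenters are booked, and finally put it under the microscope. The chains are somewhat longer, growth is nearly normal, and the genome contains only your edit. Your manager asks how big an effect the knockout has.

You can't say yet. Separation mutants can improve greatly in about five transfers without any suppressor turning up in the sequence. That rests on one other species, so test yours. Make the knockout again, freeze several independent colonies immediately, including the runts, and measure growth and chaining right away. Give them and the parent the same fourteen transfers, then compare early and late stocks side by side, watching the longest chains. If the defect shrinks, show your manager both results with passage numbers. The earliest best estimates what the knockout does.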